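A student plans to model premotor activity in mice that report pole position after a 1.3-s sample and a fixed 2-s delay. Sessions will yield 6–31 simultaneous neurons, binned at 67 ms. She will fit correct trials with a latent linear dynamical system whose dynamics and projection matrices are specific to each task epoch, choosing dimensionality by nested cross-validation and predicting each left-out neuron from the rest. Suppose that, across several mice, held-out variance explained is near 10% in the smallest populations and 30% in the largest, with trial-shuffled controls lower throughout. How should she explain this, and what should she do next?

Predicting a left-out neuron depends on estimating the shared state from the remaining cells. Five neurons give a noisy estimate, whereas thirty give a much better one. Even a perfect estimate would leave considerable variance unexplained, because a neuron firing at 10 Hz produces only about 0.7 spikes per 67-ms bin, and much of its count variability is private. Values of 10–30% are therefore reasonable. Provided trials were shuffled within trial type, the lower control scores show that the model captures shared trial-to-trial fluctuations beyond the average task response.

Could switching dynamics only at task boundaries be missing important transitions? For this to alter the interpretation, unmodelled transitions would have to be large and also hurt small populations disproportionately. Here the sample and delay have fixed timing, the main changes in input coincide with the boundaries, and the latent state still evolves and follows the observed spikes within each epoch. The same boundaries apply to every session and control, so they explain neither the size trend nor the advantage over shuffling. She can keep them.

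She should report that the model captures real shared activity, with prediction most likely improving because more neurons constrain the latent state better. Next, she should subsample the largest sessions, keeping the predicted neurons fixed, to confirm that trend within recordings, and then use the latent trajectories to study choice and reaction time on single trials.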